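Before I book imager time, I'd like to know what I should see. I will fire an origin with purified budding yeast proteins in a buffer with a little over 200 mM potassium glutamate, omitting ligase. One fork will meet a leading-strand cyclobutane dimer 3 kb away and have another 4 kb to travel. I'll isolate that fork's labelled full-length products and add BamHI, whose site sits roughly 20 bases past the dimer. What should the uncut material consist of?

Expect a mixture. Re-primed daughters survive because the site lies within their single-stranded gap, but some lagging-strand daughters survive as well, for reasons that are unclear. Both run as full-length DNA, so the intensity of that band will overestimate restart.

To tell them apart, finish the digest with 5 min of DpnI to remove unreplicated methylated template, then run a native gel followed by a denaturing second dimension. Re-primed daughters should give a stalled strand of about 3 kb and restart strands of up to about 4 kb. Lagging-strand daughters will give a smear of short Okazaki fragments. The stalled and restart strands should vanish on undamaged template, and also in a separate reaction lacking Mcm10.

Cutting with BamHI, PmlI and AgeI together, at sites reaching about 85 nt, removes nearly all the Okazaki signal and leaves restart strands, at the cost of any shorter gaps. You don't need that purity to detect restart, so book time for the two-dimensional gel and its two controls.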